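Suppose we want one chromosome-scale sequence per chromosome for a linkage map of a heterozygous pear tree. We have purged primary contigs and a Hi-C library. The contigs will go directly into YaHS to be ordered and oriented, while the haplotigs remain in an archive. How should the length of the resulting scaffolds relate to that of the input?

Ordinarily we assume that Hi-C processing conserves sequence, an assumption that can fail when FALCON-Phase places haplotigs and trims their unaligned ends. Follow the operations here, however. Nearby loci make more contacts, contact counts determine contig order and orientation, and joins add gap characters. Breaking a misjoin only divides existing bases. No haplotig is placed or minced, so that trimming never occurs. Therefore, total output length, including unplaced contigs, equals input length plus inserted gaps. Scaffold the pear contigs as planned and review the contact map in the usual way.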